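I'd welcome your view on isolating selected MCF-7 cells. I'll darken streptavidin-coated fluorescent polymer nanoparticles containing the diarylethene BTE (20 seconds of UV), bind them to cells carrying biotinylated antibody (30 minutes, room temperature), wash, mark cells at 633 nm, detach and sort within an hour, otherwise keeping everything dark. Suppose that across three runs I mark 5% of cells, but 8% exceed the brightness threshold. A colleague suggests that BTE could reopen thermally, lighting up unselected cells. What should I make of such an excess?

Thermal reopening would need a closed-form lifetime of hours to matter over roughly 90 minutes. BTE-type diarylethenes generally stay closed for months or longer in darkness at room temperature, so this contribution should be negligible.

Unintended optical reopening is more credible. MCF-7 cells grow in tight clusters, and light aimed at one cell can reach particles on adjoining membranes. Only about 0.6 extra bright cells per target would turn 5% into 8%.

The threshold could also admit unmarked cells. Quenching is incomplete and labelling varies, so heavily coated cells or clumps may look bright while still switched off. About 3% of unmarked events would suffice.

The excess therefore probably reflects marking spillover or gate overlap rather than thermal reopening, and implies a purity of at best about five in eight. To distinguish the two, process a darkened, labelled but unmarked sample with identical timing and singlet gating. If about 3% remain positive, raise the threshold or improve the initial darkening. If almost none do, image the neighbours immediately after marking, and use sparser cultures, a smaller illuminated area or a lower 633 nm dose.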